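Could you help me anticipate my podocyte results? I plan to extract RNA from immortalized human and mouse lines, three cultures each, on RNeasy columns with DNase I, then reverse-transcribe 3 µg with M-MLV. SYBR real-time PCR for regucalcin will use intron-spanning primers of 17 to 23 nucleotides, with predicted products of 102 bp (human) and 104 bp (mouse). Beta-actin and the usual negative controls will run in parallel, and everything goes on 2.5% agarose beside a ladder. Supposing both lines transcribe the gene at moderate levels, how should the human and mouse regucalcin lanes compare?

The detail that stands out is the two-base-pair gap between your products, which is about 2% of their length. An ordinary 2.5% agarose gel separates fragments in this range when they differ by very roughly 10 bp or more. A 2 bp difference shifts a band by less than its own thickness, so the products will effectively migrate together. That costs you nothing, because each species has its own lanes and you don't need size to tell them apart.

With moderate transcription in both lines, expect one clear band in every human and mouse regucalcin lane, at apparently the same height, level with or just above the 100 bp marker. The three cultures of each line should look alike. DNase treatment and intron-spanning primers favour amplification from spliced cDNA, so the no-reverse-transcriptase controls should lack this band, as should the no-template controls. Beta-actin should appear at its own predicted size in all six cDNA samples.

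Brightness will probably be similar too. The two products bind almost the same amount of stain per molecule, and moderately abundant targets usually approach plateau by the end of a real-time run, which evens out differences in starting template. The human and mouse lanes should therefore look essentially the same, each with a single band near 100 bp, indicating that both lines express regucalcin mRNA.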